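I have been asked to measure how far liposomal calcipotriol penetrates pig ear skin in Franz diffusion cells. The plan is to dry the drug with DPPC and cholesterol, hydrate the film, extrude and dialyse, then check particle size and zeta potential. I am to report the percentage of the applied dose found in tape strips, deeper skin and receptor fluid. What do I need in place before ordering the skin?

Every percentage I report will be divided by the applied dose, so I need to know that dose first. Taking it from the recipe assumes that the drug survives preparation.

For calcitriol in DSPC and cholesterol liposomes, with DSPG or DPTAP, that assumption fails badly. About 2% of the film-loaded drug remains after extrusion and dialysis. With DOPC in place of DSPC, about 60% remains, yet size and zeta potential hardly differ. My planned particle checks would miss a loss like that.

Calcipotriol is a related drug, and DPPC is saturated like DSPC. That gives me a reason to measure recovery, though I cannot borrow either percentage. If much of my drug went missing, I could mistake a weak stock for poor penetration.

1. I will make a small DPPC batch and a matching DOPC batch, since the swap seems worth trying here.
2. I will save samples before extrusion and after dialysis, noting the volumes so that I can recognise simple dilution.
3. I will dissolve the vesicles in solvent and run reversed-phase HPLC against calcipotriol standards. Percentage loading is 100 × concentration after dialysis ÷ concentration before extrusion.
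4. I will measure lipid too, and work out whether the intended dose fits the donor chamber at an acceptable lipid load. If DPPC manages that, it stays. Otherwise I will move to DOPC if it loads well enough. Should both fall short, I will look for drug on the filter and in the dialysate.
5. I will include free calcipotriol and lipid-matched empty vesicles. Changing the phospholipid could itself alter penetration, so I will attribute results only to the formulation applied.
6. I will reassay the stock on the day and calculate the applied dose as concentration × volume.

I will book the HPLC first and order skin once I have a stock that can deliver the dose.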